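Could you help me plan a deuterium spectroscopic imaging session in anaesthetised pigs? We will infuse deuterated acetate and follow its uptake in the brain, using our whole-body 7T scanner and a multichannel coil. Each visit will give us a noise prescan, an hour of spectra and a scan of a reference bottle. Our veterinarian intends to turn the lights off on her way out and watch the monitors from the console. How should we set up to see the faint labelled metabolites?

I would change how you darken the room. Magnet room lighting can add receive noise at 46 MHz, the deuterium frequency at 7T, and cutting it at the main breaker reduces that noise. The wall switch probably removes only part of it.

Have facilities identify the breaker and everything on it. Get permission to operate it, and confirm that oxygen monitoring, ventilation, the intercom, emergency lighting and your anaesthesia equipment will stay available. Once the pig is positioned, shut the RF door, turn the breaker off and make sure your veterinarian can still monitor the animal. Acquire the prescan and all spectra that way, then restore power before moving the pig. Treat the bottle identically as a precaution, since phantom calibration assumes similar noise covariance in both scans.

This effect is known from one 7T room and head coil, so its size in your setup is an open question. You can check by alternating transmit-free phantom recordings with the lights on, switched off and isolated, three times each. Unless the switch proves equally quiet, with no interference, scan every pig with the breaker off.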